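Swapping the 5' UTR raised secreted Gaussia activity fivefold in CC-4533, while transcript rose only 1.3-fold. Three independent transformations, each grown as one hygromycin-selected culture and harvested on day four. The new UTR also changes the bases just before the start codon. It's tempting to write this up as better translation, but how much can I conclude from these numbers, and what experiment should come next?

You can say that the new UTR gives about four times more secreted activity per unit of measured transcript, provided all three transformations agree and activity is normalised to cell density. Better translation is plausible, but not yet shown, and 1.3-fold may be indistinguishable from no change.

Check the RNA result first. Unscreened cultures can be mostly non-expressers, leaving so little transcript that background, including genomic DNA, pushes qPCR ratios towards one while luciferase still shows the difference. This varies between labs, so assay about 160 colonies per construct. If few express, compare RNA and activity in the top five of each, reporting the fraction positive separately. No-RT controls should be at least five cycles later, with the amplicon in the shared coding sequence.

Also, Gaussia accumulates over four days, while RNA is a snapshot, so an earlier difference in growth or transcript could explain the gap. Confirm too that neither UTR adds an upstream start codon or alters the signal peptide.

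If the gap holds, I would compare four constructs: each UTR with each start context, swapping the six or so bases before the start codon. Use three independent pools per construct, ideally a few hundred transformants each, or the top five if expressers are scarce. Wash mid-log cells into fresh medium, measure activity at zero, two, four and six hours, and take RNA from the same cultures. Assay a cell lysate as well to rule out altered secretion.

If the gain follows those few bases, initiation context is the likely explanation, and you can carry it into other constructs. If it follows the rest of the UTR, polysome profiling with RT-qPCR would test ribosome loading directly.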